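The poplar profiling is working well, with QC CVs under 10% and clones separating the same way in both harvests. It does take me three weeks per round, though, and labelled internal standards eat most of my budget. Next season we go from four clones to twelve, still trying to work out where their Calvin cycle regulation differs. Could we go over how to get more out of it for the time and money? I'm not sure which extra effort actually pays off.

Put the extra effort into more conditions per clone, with matched gas exchange. Your precision is already good enough, and regulation shows best when pools have to respond.

I'd screen all twelve with A/Ci and light induction curves, then freeze-clamp four or five trees per clone at limiting and saturating light. Save low CO2 and shade-to-sun time courses for the three or four most contrasting clones. Ratios such as FBP/F6P, SBP/S7P and RuBP/3PGA suggest candidate steps, which you can test with initial versus fully activated enzyme assays. In some species, much of the SBP signal comes from outside the cycle, which standards can't reveal. Poplar may be fine, but check that your clones still separate without SBP. Leave 13CO2 labelling until you have a specific flux question or a conclusion that rests on SBP, in which case measure the fraction that labels in each clone concerned.

To cut costs, reprocess your existing data, dropping each labelled standard in turn and using external calibration or a nearby standard. Keep those whose removal changes concentrations or clone rankings, and check matrix effects in the eight new clones. If recovery is consistent, spiking a small final aliquot uses far less standard, though it no longer corrects extraction losses. If you need most of them, try one calibrated batch of 13C-labelled algal extract.

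For time, drop duplicate extractions and injections. Harvest in blocks containing every clone, at the same time of day, and link runs with single-use aliquots of one pooled QC. Freeze spare samples too, so that follow-ups needn't wait another season.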